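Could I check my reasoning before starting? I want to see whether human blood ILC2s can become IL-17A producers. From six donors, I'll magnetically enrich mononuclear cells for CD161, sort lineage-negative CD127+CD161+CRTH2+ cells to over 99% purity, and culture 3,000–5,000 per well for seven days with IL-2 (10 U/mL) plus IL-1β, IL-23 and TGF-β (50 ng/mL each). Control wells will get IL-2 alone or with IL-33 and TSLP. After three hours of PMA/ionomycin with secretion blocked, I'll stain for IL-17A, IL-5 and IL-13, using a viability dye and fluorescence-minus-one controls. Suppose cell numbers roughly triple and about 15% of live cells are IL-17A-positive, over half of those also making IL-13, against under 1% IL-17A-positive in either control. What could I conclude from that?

The main alternative to consider is outgrowth of contaminating ILC3 precursors or Th17 cells, which share CD161 and CD127 and would favour this cytokine mixture. At 99% purity, a 5,000-cell well starts with at most 50 contaminants and ends with roughly 2,250 IL-17A-positive cells. Even if every contaminant were the right type and survived, they would need about 45-fold expansion, or five to six doublings, while the whole culture only tripled. That is possible but demanding, and the true number of suitable contaminants is probably much lower. More tellingly, over half of your IL-17A-positive cells also make IL-13, which fits an ILC2 origin much better than conventional ILC3 or Th17 outgrowth. Contamination could contribute some IL-17A-only cells, but is unlikely to explain the result.

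You might also be expanding ILC2s that already make IL-17A. Under 1% positivity in both controls, including the activating IL-33/TSLP condition, argues against a sizeable existing population, and a rare one would face the same expansion hurdle. Those controls also show that PMA/ionomycin alone doesn't produce the signal. A subset predisposed to respond, such as c-Kit-positive ILC2s, could supply most of the producers, but that would still be ILC2s acquiring a new function.

With that pattern across your donors, you could reasonably conclude that some human blood ILC2s acquire the capacity to make IL-17A when cultured with IL-2, IL-1β, IL-23 and TGF-β, often while retaining IL-13 production. Your design supports that, so I would go ahead. The 15% describes the final population and isn't a conversion rate, since cells may divide and die unequally. Stable conversion to ILC3s, the need for each cytokine and occurrence in vivo would be separate questions.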